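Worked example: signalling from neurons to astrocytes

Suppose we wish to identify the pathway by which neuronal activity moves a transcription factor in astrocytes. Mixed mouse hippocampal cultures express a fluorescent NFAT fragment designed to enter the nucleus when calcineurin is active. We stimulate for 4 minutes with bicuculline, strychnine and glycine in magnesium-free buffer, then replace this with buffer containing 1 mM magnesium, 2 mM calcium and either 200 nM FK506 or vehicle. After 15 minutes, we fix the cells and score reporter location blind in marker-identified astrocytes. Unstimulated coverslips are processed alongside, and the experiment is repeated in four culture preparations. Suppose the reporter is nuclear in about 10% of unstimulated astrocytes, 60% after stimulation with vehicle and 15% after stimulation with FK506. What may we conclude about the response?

Stimulation raises the fraction of astrocytes with nuclear reporter by 50 percentage points, and FK506 reduces that rise to 5 points, an inhibition of about 90%. FK506 bound to FKBP12 inhibits calcineurin, whose dephosphorylation of NFAT drives nuclear entry, so the direct explanation fits both the drug and the reporter.

One alternative is that FK506 suppresses the upstream calcium signal, since FKBP proteins can associate with calcium-release channels. To explain these numbers independently of calcineurin, it would have to eliminate most of the effective signal. That is unlikely at 200 nM, a conventional concentration for inhibiting calcineurin, and displacing FKBP from release channels often increases leak or release. Moreover, the drug arrives only after stimulation, so the initial calcium signal is the same in both groups. An effect on later signals is possible, but is a much less economical explanation than inhibition of the phosphatase that controls this reporter.

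FK506 also reaches the neurons, where it might alter signalling to astrocytes. The timing again limits this concern, because both groups experience the same four minutes of induced activity before treatment. Late addition is also compatible with a strong block, since NFAT accumulates over minutes and is rephosphorylated and exported when calcineurin activity stops.

The reasonable conclusion is that this neuronal stimulation protocol drives calcineurin-dependent nuclear accumulation of the NFAT reporter in astrocytes, with calcineurin activity required after the stimulus ends to produce or maintain the response. The experiment does not identify the messenger passing from neurons to astrocytes or demonstrate transcription by endogenous NFAT, but it supports the calcineurin–NFAT pathway as the route for the observed movement.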